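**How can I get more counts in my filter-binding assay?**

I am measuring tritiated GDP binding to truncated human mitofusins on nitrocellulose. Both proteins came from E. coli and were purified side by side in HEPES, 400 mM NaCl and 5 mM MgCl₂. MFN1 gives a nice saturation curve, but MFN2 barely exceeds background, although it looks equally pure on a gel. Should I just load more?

**Best answer:** Your tracer is probably waiting for sites that are already filled. Unlike MFN1, MFN2 brings unlabeled host nucleotide through those buffers, mostly within long-lived dimers that exchange slowly. Loading more would mainly add occupied protein.

Make another batch, leaving MgCl₂ out of everything before the sizing column. Break the cells and run Ni-NTA in 1 M NaCl, then dialyze overnight in 800 mM NaCl. Keep these HEPES buffers cold, at pH 7.5, with 2.5 mM β-mercaptoethanol. Finish by gel filtration in 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT. Apply the salt increase and the magnesium omission together, since neither is known to suffice alone.

Before spending more tracer, denature a little of each MFN2 batch and run the extracts on ion-pair reversed-phase HPLC at 254 nm. The old one should release guanine nucleotide, and the new one should not. Also look for a mass near 50 kDa by light scattering. If nucleotide lingers, longer high-salt washes are sensible, although untested.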